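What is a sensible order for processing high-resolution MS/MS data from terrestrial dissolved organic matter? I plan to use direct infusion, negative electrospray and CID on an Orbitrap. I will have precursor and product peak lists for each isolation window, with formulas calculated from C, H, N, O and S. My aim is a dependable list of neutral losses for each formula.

Some precursors given CHNOS formulas in these samples, above all CHOS formulas, match losses that contain P, Cl or F. The evidence is limited, and the frequency isn't established. There might be unresolved ions under the peak, the ion might be misassigned, or the matches might be accidental. The customary workflow admits only losses that fit the formula, so it throws away whatever could challenge the assignment. What matters most is to search broadly before you filter.

1. Recalibrate using predictable losses such as H₂O and CO₂. Retain peaks that have no formula.
2. Within each window, calculate precursor m/z minus product m/z for every pair.
3. Match these values to a list that includes P, Cl and F losses. Thousands of losses from negative-mode reference spectra and a tolerance of ±0.0002 Da are workable.
4. Compare the matched elements with each formula, taking abundant, well-fragmented precursors first. Most matches should agree, with sulfur losses dominating for CHOS and nitrogen losses for CHNO. The shares vary widely, so a low one alone doesn't condemn a formula.
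5. Check that precursors which hardly fragment give few or no hits. This argues against wholesale chance matching, though it validates no individual hit.
6. For recurring contradictions, first try reassignment with P, Cl and F permitted, and remeasurement at higher resolution. For chlorine, seek the ³⁷Cl isotopologue at a resolution that separates it from ³⁴S. Seeing ³⁴S supports sulfur without excluding other ions.

Then decide for each precursor. If its matches agree, keep the formula and filter, without claiming a pure peak. If it has few matches, as weak or unfragmented ions tend to, record the check as inconclusive. If contradictions recur, label the formula uncertain and obtain independent confirmation before you report another element.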